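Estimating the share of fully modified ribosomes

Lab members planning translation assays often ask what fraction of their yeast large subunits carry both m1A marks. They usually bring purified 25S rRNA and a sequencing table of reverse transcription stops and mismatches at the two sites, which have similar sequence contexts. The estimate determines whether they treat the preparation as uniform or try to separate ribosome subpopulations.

1. Calculate s = a + (1 − a)m, using the arrest fraction at the 3′ neighbour (a) and the site's mismatch fraction (m). Correct against methyltransferase knockouts to exclude other sources of signal.

2. Treat s as a floor, assuming equal recovery of stopped and read-through cDNA. Never count 1 − s as unmethylated. Correct copying through m1A can conceal over half the methylation at one site while concealing little at a similar one, suggesting a subpopulation that does not exist.

3. Measure both occupancies before planning any separation. Isolate single-site fragments from the sequenced rRNA, because digestion pools sites and synthetic oligonucleotides may calibrate native RNA poorly. Run nucleoside LC-MS with an isotope-labelled standard and multiply m1A/A by each fragment's adenosine count. Check that the results sum to the intact total.

4. From occupancies p and q, bound the doubly marked fraction between max(0, p + q − 1) and min(p, q), carrying through roughly 10% measurement error. Using pq requires independent marks.

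5. Record s/occupancy by site and protocol, because the available evidence is too thin to support a general correction.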